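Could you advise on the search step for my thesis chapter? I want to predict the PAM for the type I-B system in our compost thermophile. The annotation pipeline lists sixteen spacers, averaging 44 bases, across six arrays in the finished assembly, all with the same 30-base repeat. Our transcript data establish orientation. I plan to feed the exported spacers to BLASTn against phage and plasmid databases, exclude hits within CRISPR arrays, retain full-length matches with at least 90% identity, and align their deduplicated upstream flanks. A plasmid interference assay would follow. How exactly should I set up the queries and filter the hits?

Orientation is settled by the transcripts, the finished assembly makes broken arrays unlikely, and excluding array hits and deduplicating flanks removes the obvious false signals. Sixteen spacers may yield few matches, but that would limit confidence rather than systematically mislead.

The lengths deserve more attention. Type I-B spacers are usually in the middle to upper thirties, so an average of 44 is long. A 30-base repeat is plausible by itself, but repeats of about 37 also occur, and the same 74-base period could be a 37-base repeat plus a 37-base spacer. If the repeat ends vary among the six arrays, a pipeline might report only their shared core and attach the remainder to each spacer. The queries would then contain bases that the true targets never had.

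That would undermine both steps. A perfect 37-base match covers only 84% of a 44-base query, so the full-length filter would discard real protospacers. If the extra bases lie at the 5′ end, flanks taken from the full query boundary would also skip over the PAM. A boundary error is not proven by length alone, but is likely enough to check first.

Before searching, therefore, stack the oriented spacers within each array, aligning them once by their starts and once by their ends, and compare them with the sequence beside the outermost repeats. Reassign nearly invariant terminal bases to the repeat. If both ends are diverse, keep the exported spacers.

Then search the verified spacers using blastn-short, with word size 7, low-complexity masking off and a permissive E-value of about 1. Apply the 90% identity threshold across the corrected length, extending clipped alignments to both ends, and exclude array hits. Align ten bases upstream of each deduplicated protospacer on the strand matching the crRNA sequence, and take the resulting candidate PAM into the interference assay.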